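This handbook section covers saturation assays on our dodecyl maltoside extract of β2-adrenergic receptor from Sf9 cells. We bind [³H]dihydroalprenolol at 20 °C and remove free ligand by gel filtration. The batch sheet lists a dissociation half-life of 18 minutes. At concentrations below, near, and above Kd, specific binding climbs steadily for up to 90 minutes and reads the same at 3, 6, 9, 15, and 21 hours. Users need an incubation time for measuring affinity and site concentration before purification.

Most people would first try five dissociation half-lives, and for this extract that is correct.

The rule fails when binding overshoots and then relaxes downward, apparently because sites drift to lower affinity. Digitonin-solubilized M2 receptor from Sf9 cells does this with [³H]N-methylscopolamine at 30 °C. Its binding peaks around 20 minutes and is steady only from about 9 to 21 hours, so it needs about 15 hours despite single-exponential dissociation. Our batch sheet shows binding that rises and then stays level through 21 hours across the concentration range. There is no slow decline to wait out.

1. Calculate the minimum time as 5 × 18 = 90 minutes. Simple binding approaches equilibrium at k_obs = k_on[L] + k_off, so five dissociation half-lives bring even the lowest concentration to about 97% of its final value.
2. Incubate for 2 hours at 20 °C. This adds a small margin and keeps the temperature at which the kinetics were measured.
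3. Use about ten radioligand concentrations, from one tenth to ten times the expected Kd. The low points define affinity, and the high points define capacity.
4. Pair each concentration with tubes containing 10 µM propranolol. Subtracting these counts removes nonspecific binding.
5. Dilute the extract so that less than 10% of the added ligand binds. The added concentration then approximates the free concentration.
6. Separate promptly on cold columns, with identical timing for each tube, because the complex starts to dissociate once free ligand is removed.
7. Fit specific binding to B = Bmax[L]/(Kd + [L]). Report the time and temperature with both estimates so that others can reproduce them.
8. Repeat the time course if you change the detergent, temperature, or radioligand, or add an allosteric modulator. The batch sheet supports only the conditions it records.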